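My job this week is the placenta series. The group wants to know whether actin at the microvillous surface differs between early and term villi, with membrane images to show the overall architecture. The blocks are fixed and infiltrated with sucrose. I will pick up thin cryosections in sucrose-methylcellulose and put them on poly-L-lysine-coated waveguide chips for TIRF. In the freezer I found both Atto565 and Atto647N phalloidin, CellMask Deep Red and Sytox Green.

Most people would first try phalloidin-Atto565 and Deep Red together, feeling safe because they had avoided the reputedly sticky Atto647N. Yet either conjugate leaves dense bright spots on the chip when paired with CellMask, and neither does so alone. Those spots sit where the evanescent field is strongest, so they could pad my actin values. I don't need both signals in one section, which settles the main decision: each block gets two adjacent sections on two chips, with no liquid shared.

I'll start by clearing the sucrose-methylcellulose with three 10-minute PBS washes at 37 °C, since leftovers hide binding sites. If labeling is uneven, that is the first thing I'll change, perhaps trying 20 minutes at 0 °C.

One chip then gets phalloidin at about 1:100, and its partner gets CellMask at 1:2,000, both in PBS for 15 minutes at room temperature. After two 5-minute washes, I'll give each Sytox Green at 1:500 for 10 minutes, wash twice more and mount. The nuclei will let me find the same villi, though I can't claim fine colocalization across sections.

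I expect haze on the membrane chip because that dye sticks to the surface too, as DiI and DiO would. I'll send light through the waveguide until the area outside the tissue stops dimming, then record. What remains in the tissue should generally hold for more than five minutes.

Before measuring actin, I want to see it tracing the microvillous border, with no spots on the empty waveguide nearby. This advice rests on slim evidence, with no known mechanism or size of bias, so I'll co-stain one spare section and compare it with phalloidin alone at the same settings. If both are spotty, something else is wrong. I won't rely on blocking or reversing the staining order, as neither is a proven fix.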